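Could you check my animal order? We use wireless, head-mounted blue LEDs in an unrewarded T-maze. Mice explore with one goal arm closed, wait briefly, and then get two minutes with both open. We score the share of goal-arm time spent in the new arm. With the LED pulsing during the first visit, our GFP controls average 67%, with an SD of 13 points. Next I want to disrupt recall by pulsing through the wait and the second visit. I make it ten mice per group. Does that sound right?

Hold the order, because ten is enough only if controls stay near 67%. Light during the delay and test can bring opsin-free mice down to about chance, even when the same light during sampling leaves their preference intact. Your flashes used to finish before scoring. Now they may compete with the exploration you measure, and a wireless LED can be just as visible as a fibre.

The evidence is limited and distraction is only the suspected cause, so check your own device as follows.

1. Budget provisionally for controls at 50–55%. This is a planning judgment, and it applies even if heating is negligible.

2. Cover the LED and implant, and accustom the mice to flashes outside the maze. Neither precaution is a proven cure.

3. Pilot GFP mice wearing the device with the LED off, on during the first visit, and on through the wait and second visit. Use separate groups or counterbalanced sessions weeks apart. Continue only if the last condition is clearly above 50%.

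4. Take the mean and SD from that condition. Calculate D = f × (control mean − 50), where f is the fraction of preference you expect to remove. You need about 16 × SD²/D² mice per group for 80% power at a two-sided 5% level. With your SD and complete abolition, a 55% baseline raises your ten to about 110. At 50%, no number is enough.

5. If the pilot stays near chance, keep this task for encoding questions. For recall, consider rewarded alternation or novel-object recognition, which can reveal opsin-specific deficits with light on at the choice or test, although they measure somewhat different processes.

6. In the final experiment, test controls against 50% under each schedule before comparing groups. If every group is at chance, report a failed assay that leaves the recall question open.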